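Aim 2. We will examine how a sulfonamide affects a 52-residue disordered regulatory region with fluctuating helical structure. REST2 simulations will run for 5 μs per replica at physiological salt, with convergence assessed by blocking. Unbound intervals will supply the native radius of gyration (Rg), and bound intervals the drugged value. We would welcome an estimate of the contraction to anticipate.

Review. The baseline here is conditional on the ligand having let go. Conditioning on an event that depends on shape can distort a finite sample of shapes. If the sulfonamide lingers on compact conformations, incomplete sampling may leave your "native" value too high, and contraction could be overstated or invented.

This is the probable reason that unbound intervals can be about 1 Å more expanded than a ligand-free simulation, despite satisfactory convergence. You might therefore obtain several percent of contraction that disappears entirely against the proper reference.

Please promise no figure yet. Budget an equally long apo simulation with matching force field, box and ladder, and define the effect as bound minus apo Rg. Make the compact helical population, read from joint Rg–helicity distributions, a second endpoint. Simulations suggest that it can increase when mean size shows no detectable change.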